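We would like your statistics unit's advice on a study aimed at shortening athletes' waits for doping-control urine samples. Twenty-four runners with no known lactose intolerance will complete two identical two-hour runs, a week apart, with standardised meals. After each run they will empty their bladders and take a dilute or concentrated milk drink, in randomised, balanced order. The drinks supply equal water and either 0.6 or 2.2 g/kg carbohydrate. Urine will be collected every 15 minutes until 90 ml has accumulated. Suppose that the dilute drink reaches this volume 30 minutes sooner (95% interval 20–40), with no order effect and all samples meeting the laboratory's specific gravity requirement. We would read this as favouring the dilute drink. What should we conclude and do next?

What gets logged is the first quarter-hour collection at which cumulative urine reaches 90 ml. Before that, the drink must leave the stomach, its water must be absorbed and excreted by the kidneys, and the runner must void. This is close to the practical quantity of interest, the wait for an acceptable sample.

Faster production could yield urine too dilute to be accepted, turning an apparent saving into a longer wait. All samples meet the specific gravity requirement, so that objection fails. Collection at intervals rounds the times upwards, but it does so in both conditions and is a poor explanation for a paired difference of 30 minutes. Differences between runners and between weeks are handled by the balanced crossover, standardised meals and absence of an order effect.

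The concentrated drink supplies about 150 g of carbohydrate to a 70 kg runner. That could slow gastric emptying or, if much of it is lactose, hold water in the gut even without known intolerance. Urine timing could therefore change without indicating better or worse rehydration. However, the claim concerns waiting time, and water delayed in the gut lengthens a real wait. These are possible mechanisms for the difference and leave the choice between the drinks intact.

The start of the clock matters more for application. Emptying the bladder gives a clean comparison of new urine production, but in actual doping control the first urine after notification counts towards the sample. Athletes who finish with some urine in the bladder may save less time, and those already holding 90 ml will save none. This limits the size of the practical benefit without giving a reason to expect its direction to reverse.

The result favours the dilute drink over the concentrated one with good confidence, by roughly 20 to 40 minutes from an empty bladder. The study can run as planned. Its successor should be a field trial of the dilute drink against athletes' usual drinking, timed from notification to an accepted sample.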